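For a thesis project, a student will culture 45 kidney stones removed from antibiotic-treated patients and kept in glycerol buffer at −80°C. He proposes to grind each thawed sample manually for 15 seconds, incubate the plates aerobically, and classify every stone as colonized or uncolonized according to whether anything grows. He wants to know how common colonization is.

**1. What will go wrong?**

He will undercount. About a quarter of stones that grow after bead beating, some of them heavily colonized, yield nothing after such brief grinding.

**2. Would thorough grinding do instead?**

It might. I would drop my preference for beating if thorough grinding equalled its counts and positivity across several dozen stones, using randomized, mass-matched portions, equal buffer volumes and blanks.

**3. What should he do now?**

He should beat each sample once for 15 seconds with metal beads in 1 mL of sterile glycerol buffer, then plate it.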